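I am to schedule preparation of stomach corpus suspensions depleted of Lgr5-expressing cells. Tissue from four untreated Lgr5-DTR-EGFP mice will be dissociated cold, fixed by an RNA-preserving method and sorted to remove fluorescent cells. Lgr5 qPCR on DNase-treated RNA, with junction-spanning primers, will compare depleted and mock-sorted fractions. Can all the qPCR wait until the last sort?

Genomic DNA is the familiar worry, but the DNase and primer design cover that.

I am removing cells and then using their marker to show that they have gone. That fails if the remaining cells take up its expression. After three daily diphtheria toxin doses in this strain, survivors apparently can raise Lgr5 enough to conceal chief cell loss. Labs differ on that, so toxin experiments need checking by gastric intrinsic factor staining.

But such compensation requires living cells with time to respond. Mine come from uninjured stomachs and will be fixed before any are removed, so they cannot transcribe anything in response.

Ordinary Lgr5 qPCR will do, and it can wait. I will extract RNA after each sort, store it at −80 °C, and run all four pairs on one plate, treating each mouse as one replicate.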